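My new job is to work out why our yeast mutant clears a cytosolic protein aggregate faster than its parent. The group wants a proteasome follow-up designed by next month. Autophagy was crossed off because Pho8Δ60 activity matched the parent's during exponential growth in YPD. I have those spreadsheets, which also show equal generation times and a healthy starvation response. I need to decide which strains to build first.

Every strain I order depends on that crossed-off line, so I should test it first. In YPD, new growth keeps diluting whatever reporter has been activated. Autophagy at a fifth of the starved rate would give only around a tenth of the usual four-hour response, which I could easily miss. Sharing a generation time doesn't help when both readings are mostly background, and starving cells hardly dilute anything.

One day of arrest should tell me more. I'll grow mutant and parent in triplicate in synthetic medium, take a baseline at OD600 0.3, and put half of each culture into 200 mM freshly prepared hydroxyurea. Then I'll compare specific activities four and eight hours later. The comparison only counts if growth slows, the parent stays at baseline, and phospho-Sch9 shows TORC1 still running.

Should the mutant pull away, I'll build atg17Δ and atg19Δ derivatives first, since bulk autophagy should need Atg17 but not Atg19. The arrest approach has little precedent, so I'd also seek autophagic bodies in untreated pep4Δ cells. Should it stay flat, I'll start on the proteasome with better grounds.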